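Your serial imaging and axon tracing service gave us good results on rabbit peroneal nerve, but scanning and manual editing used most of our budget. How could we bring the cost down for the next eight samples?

The biggest saving will probably come from editing fewer axons and scanning less tissue. Your finished dataset lets you test both.

1. Subsample the traced axons to find how many support your conclusion, then edit only that many, chosen randomly across fascicles and sizes.
2. Scan only the fascicles and length you need. Try 20x if small fibers are unimportant, as it needs about a quarter as many fields as 40x.
3. Keep every section if you need axons under about 4 µm inner diameter. Region growing loses them more often across wider steps, so skipping can increase total editing despite fewer images. Larger axons may tolerate it. Retrace a short stretch using every, every second and every third image, counting total corrections. Skip only if identities survive and scanning savings exceed extra editing, keeping closer spacing near branches.
4. Consider proofreading in your own lab.

Keep all eight samples and save any skipped sections for resolving ambiguities. Request an itemized quote for one sample under this protocol before committing the rest.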